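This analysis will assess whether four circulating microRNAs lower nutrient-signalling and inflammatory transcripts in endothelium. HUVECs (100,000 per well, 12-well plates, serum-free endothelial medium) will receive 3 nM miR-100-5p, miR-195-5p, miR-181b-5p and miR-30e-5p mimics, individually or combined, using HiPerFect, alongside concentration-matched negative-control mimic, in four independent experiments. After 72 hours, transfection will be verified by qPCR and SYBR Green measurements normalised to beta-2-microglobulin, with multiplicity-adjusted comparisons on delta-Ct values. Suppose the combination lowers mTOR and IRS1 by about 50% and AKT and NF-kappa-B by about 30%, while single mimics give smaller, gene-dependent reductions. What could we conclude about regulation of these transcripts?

Mimic transfection is most routine in robust cell lines, and it relies on cells taking up RNA, loading it into Argonaute and otherwise carrying on normally. HUVECs have the necessary silencing machinery, but as primary cells they are more sensitive to lipid reagents, foreign RNA and serum withdrawal. Four mimics together might therefore depress transcripts through stress alone.

To explain the result, that stress would have to be considerably greater with the active mimics than with the control. The concentration-matched control shares the RNA load, transfection procedure and 72 hours in a medium formulated for endothelium. Even if the combination totals 12 nM, that is a modest dose. A general loss of cells or RNA would also largely cancel on normalisation, and the gene-dependent responses to single mimics fit sequence-dependent repression better than uniform toxicity.

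The method also assumes a stable reference. HUVECs can mount an interferon response, which induces beta-2-microglobulin, and a rise of about 1.4-fold would imitate a 30% fall in every target. However, this would require induction specific to the active mimics, which short duplexes at these concentrations are not especially likely to cause. It also could not by itself explain why mTOR and IRS1 fall further than the others. Reference Ct values at equal RNA input would reveal a substantial shift, but nothing described suggests one.

Provided the adjusted comparisons support the reductions, the reasonable conclusion is that the four mimics together lower these transcripts in cultured HUVECs, roughly halving mTOR and IRS1 and reducing AKT and NF-kappa-B more modestly, with a greater effect than any single mimic. This supports cumulative regulation, whether direct or indirect. It does not establish synergy, direct binding to each transcript, reduced protein or pathway activity, or an equivalent effect at circulating microRNA concentrations.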